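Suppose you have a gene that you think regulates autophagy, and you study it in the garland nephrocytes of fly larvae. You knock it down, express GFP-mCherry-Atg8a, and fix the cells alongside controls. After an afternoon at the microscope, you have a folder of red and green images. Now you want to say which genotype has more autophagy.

What catches a specialist's eye here is the cell type. Nephrocytes are built to degrade things, and they seem to eat this reporter almost as soon as autophagy delivers it. You don't get the big vesicles you know from fat body, and you can't depend on the patchy red signal. Count bright dots, and your busiest cells may come last.

So ask how much green is left. The dimmer cell is the one we score as having more autophagy. Draw around the whole cell, always at the same level, and take mean GFP less background. Average your cells to get one number per larva, since the larva is your replicate. Divide by the control average. Under one suggests more autophagy, and over one suggests less.

That reasoning assumes equal production, so match the driver, temperature and UAS count. And please test it yourselves, because the evidence is slim and labs disagree. Knock down Tor, and the green should fade. Knock down Atg5, and it should build up. Only then interpret your gene.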